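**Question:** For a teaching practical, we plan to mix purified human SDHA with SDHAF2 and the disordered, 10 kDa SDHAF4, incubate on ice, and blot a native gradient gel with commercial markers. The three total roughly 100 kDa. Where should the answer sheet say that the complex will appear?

**Best answer:** Your students would be naming a species by distance travelled, and different species can travel equally far. When the protein LC3B is attached to lipid, for example, a soluble intermediate can run with the product and get counted as product.

Here, SDHA–SDHAF2 and an SDHAF4 self-oligomer can both reach 100 kDa, so all three antibodies would light up the wrong band. The real ternary complex can run near 150 kDa, probably owing to SDHAF4's disorder.

Positions vary between labs, so do a trial first. Run each protein alone in a dilution series, both SDHA pairs, and the cold ternary mixture. If SDHAF4 moves SDHA to 150 kDa, put that on the sheet, and label the 100 kDa band "probably SDHA–SDHAF2, with separate SDHAF4 oligomers".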